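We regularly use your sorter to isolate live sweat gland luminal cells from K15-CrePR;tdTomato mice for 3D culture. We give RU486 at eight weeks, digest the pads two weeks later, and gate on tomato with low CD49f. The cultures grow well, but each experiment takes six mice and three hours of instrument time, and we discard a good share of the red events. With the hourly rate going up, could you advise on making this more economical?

First find out what the discarded red events are. In your existing files, plot them against viability, singlet gates and CD49f. Live CD49f-high singlets are probably myoepithelial cells, which K15-CrePR also labels when induced at eight weeks. Dead cells and debris point to the digest, while doublets point to incomplete dissociation. Also check how many luminal cells are tomato-negative, because CrePR is mosaic and you may be throwing most of them away.

If many are unlabeled and you don't need the lineage mark, the biggest saving may be sorting on surface markers. Exclude CD45, CD31 and dead cells, take EpCAM-positive cells, and separate luminal from myoepithelial with CD49f and CD29, using Sca-1 to help exclude epidermis and duct. Your tomato mice will show where to draw the gate. Confirm purity by K8 and SMA staining and compare growth once. You could then use any spare mice, with no RU486 or wait.

If you need the label and the discards are myoepithelial, try RU486 daily from postnatal day 5 through 9, when the driver tends to be luminal-selective, and harvest at ten weeks as usual. This may not hold in every colony, so pilot a pup dose in one litter and compare purity and luminal yield per mouse with your adult schedule. Keep the CD49f gate meanwhile, and expect to save mice only if yield rises. Failing that, K8-CreERT2 or K18-CreERT2 should be cleaner. Pilot one first, and switch only if you have enough experiments ahead to repay months of breeding.

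For your next booking, shorten the run by cleaning up the sample. Peel off the epidermis after dispase, dissect out the coils, and follow collagenase with only brief trypsin. Add DNase, filter at 40 µm just before sorting, and bring about five million cells per mL if numbers allow. Keep the 100 µm nozzle, raise the threshold to ignore fine debris, and reuse a saved template. Magnetic EpCAM enrichment helps if stroma dominates, though it costs some cells. Collect into medium with 10 µM Y-27632 to improve survival.

Finally, since the cultures grow well, try seeding at half density and freezing early passages. If they keep their luminal markers, one sort could supply several experiments, with fresh sorts reserved for biological replicates.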